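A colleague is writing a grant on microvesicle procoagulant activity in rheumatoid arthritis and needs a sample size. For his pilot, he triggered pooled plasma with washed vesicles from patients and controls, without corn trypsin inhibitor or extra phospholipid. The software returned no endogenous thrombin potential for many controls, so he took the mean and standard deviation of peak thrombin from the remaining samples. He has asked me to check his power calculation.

The calculation cannot be trusted until the pilot is repeated. The missing controls are probably the weakest samples, whose curves never finished because tissue factor pathway inhibitor damped them. Dropping them raises the control mean and distorts the spread. Restoring their peaks would not help, because those lack the alpha-2-macroglobulin correction and repeat poorly.

He should block the inhibitor by incubating the plasma with inhibitory antibodies for 15 minutes at 37°C, titrating from 100 µg/mL. Calibrators need the same plasma, and both additives should still be left out. The pool should come from citrate tubes picked for low contact activation, with the first tube discarded. Support for any particular tube is thin, so he should verify that treated blanks remain flat for 90 minutes, and also that control curves finish.

He can then rerun every sample and estimate the standard deviation, s, of peak thrombin. For 80% power at a two-sided 5% level, he needs roughly 16s²/d² people per group, where d is the smallest difference worth detecting under these conditions.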